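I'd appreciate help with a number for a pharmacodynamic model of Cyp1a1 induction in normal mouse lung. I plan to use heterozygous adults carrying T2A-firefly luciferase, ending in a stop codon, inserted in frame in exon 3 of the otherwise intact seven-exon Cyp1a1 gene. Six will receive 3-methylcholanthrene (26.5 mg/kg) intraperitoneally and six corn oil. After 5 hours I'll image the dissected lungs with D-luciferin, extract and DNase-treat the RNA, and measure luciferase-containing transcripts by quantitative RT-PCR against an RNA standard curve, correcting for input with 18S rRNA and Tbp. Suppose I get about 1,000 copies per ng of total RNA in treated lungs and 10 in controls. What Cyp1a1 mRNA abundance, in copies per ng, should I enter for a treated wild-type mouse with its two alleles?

You cannot get that number from this measurement, and doubling it to 2,000 copies per ng would probably give a substantial underestimate.

Your cassette puts a stop codon in exon 3 and, as described, has no polyadenylation signal of its own. The transcript therefore continues through the remaining exons, leaving several splice junctions well downstream of the stop. That makes it a likely target for nonsense-mediated decay, which normal Cyp1a1 mRNA escapes. T2A separates the proteins but does nothing to protect the RNA. The reporter message could be several-fold less abundant than that from an intact allele, and neither your standard curve nor your reference genes would correct for this. The 100-fold rise still demonstrates induction, since both groups carry the same allele.

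Measure Cyp1a1 mRNA directly in wild-type littermates at the same dose and time, using a Cyp1a1 RNA standard. Alternatively, assay your existing RNA with primers flanking the insertion site, under conditions that amplify only the intact allele, and double that value as an approximation.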